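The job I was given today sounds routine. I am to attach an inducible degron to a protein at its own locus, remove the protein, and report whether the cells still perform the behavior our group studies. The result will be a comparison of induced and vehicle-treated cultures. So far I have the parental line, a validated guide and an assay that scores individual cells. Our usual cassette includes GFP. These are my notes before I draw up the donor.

What does this comparison need? Above all, it needs the vehicle cells to have a fully working protein. A GFP fusion might be partly defective, and if the behavior demands high activity, my control would already be a knockdown. I could see the protein vanish, see a less demanding phenotype respond, and still measure no difference in the assay I care about.

So the main decision is the donor. I will fuse a linker, a minimal degron and HA, and nothing else. Only a need to image the target live would justify GFP, and I have no such need.

That costs me two conveniences, and both are replaceable. To get clones, I can enrich with a separately expressed drug marker or sort on transient fluorescent Cas9, then clone and genotype. To see depletion, I will blot for HA over a time course and choose the treatment length from that.

Next I need four conditions: parent and tagged line, each with and without inducer. They have to run side by side in the exact assay I will report, in at least three biological replicates. I will score the fraction of cells that perform the behavior, since those that still manage it may look normal.

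With P for the untreated parent, V for tagged cells in vehicle and I for tagged cells in inducer, I will calculate the tagging cost as 1 − V/P and the depletion effect as 1 − I/V. I want the cost near zero and the parent unaffected by inducer. If V is far below P and I is close to V, I cannot call the protein dispensable. I would then shrink or relocate the tag, or perturb the protein another way.

I should remember that tag size is a likely explanation for such failures, with little direct evidence behind it. Small tags can hurt too, and many fluorescent fusions are fine. The parental comparison will tell me about mine.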